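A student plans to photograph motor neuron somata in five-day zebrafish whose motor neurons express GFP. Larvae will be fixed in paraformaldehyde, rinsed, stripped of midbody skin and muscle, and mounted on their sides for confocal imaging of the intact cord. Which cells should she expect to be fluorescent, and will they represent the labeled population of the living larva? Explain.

Model answer: The preparation discards tissue through which the target cells' processes run. This can distort labeling if a marker still has to travel along those processes, or if the tissue keeps it from other cells. In live larvae, for example, AM calcium dye probably enters motor neurons through axons in muscle. One therefore removes only the skin and bathes for an hour, as deeper dissection might lose motor neurons and label interneurons.

Both risks require a marker arriving from outside, and here there is none. The neurons make their own GFP, which is fixed in place before dissection starts. Cutting an axon cannot prevent its arrival, and uncovering the cord cannot make interneurons express it.

She should see the same ventral somata that expressed GFP in life, with less tissue in the light path, and can strip the muscle as planned.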